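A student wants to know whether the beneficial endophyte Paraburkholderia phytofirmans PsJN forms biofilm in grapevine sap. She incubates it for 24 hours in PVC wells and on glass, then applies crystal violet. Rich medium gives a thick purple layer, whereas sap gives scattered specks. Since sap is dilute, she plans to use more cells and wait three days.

Stained biofilm consists only of cells that both were present and held on through washing. Roughly, then, signal = population × fraction retained.

Extra cells address the first factor. The second depends on liquid and surface together, so attachment in broth guarantees nothing in sap. Because her wells lack the vessel's cellulose-rich wall, the specks may be a false negative. It follows that she should first vary the surface while measuring growth.

She can imitate the wall with a carboxymethyl cellulose–dopamine conjugate. She dissolves it in water at 5, 10 and 20 mg/mL, adds 20 µL of 1 M NaOH per mL, leaves it on glass overnight at 37°C, and rinses three times. She then repeats both media on coated and bare glass.

Coverage is stained area divided by total area, averaged over at least ten fields and repeated with independent cultures. The coating may take up dye, so every combination needs a cell-free blank.

Higher coverage at similar growth implicates attachment. A roughly sixfold gain is possible on glass, but the benefit is unverified for PsJN and on PVC.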